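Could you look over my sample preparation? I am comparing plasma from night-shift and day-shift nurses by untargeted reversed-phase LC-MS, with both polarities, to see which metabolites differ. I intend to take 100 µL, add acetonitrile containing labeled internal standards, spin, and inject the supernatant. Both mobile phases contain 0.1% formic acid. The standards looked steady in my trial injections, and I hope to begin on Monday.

Make one change: stir 11.1 µL of 10% formic acid into the plasma, giving 1%, shortly before adding about 445 µL of cold acetonitrile. Direct precipitation probably loses protein-bound metabolites, and standards arriving with the solvent can miss that loss. Your acidic mobile phase won't compensate, nor will acidifying the supernatant or using just 0.1% in the plasma. You should see larger peaks in either polarity and less scatter mainly in positive mode. Gains may vary between laboratories, so extract five pooled replicates each way, and switch if intensity and precision improve without harming your priority analytes.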